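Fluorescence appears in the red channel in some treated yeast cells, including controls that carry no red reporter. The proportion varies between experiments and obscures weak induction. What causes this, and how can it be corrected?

The likeliest cause is autofluorescence from dead or dying cells. Their number varies with treatment severity and culture condition, and a few bright ones can swamp weak induction. They usually look shrunken or granular in brightfield and glow diffusely in several channels. To check, stain treated cells lacking the reporter with a dead-cell dye in a spare channel, such as SYTOX Green or SYTOX Blue, and see whether the red cells take it up. Avoid propidium iodide, which overlaps your signal.

If they do, exclude dye-positive cells by the same rule in every sample and report the fraction removed. Reduce death by starting from cultures kept in log phase for several generations, lowering the dose or duration, and limiting blue light exposure. A vehicle-only control will show whether the solvent contributes.

If the red cells are alive and the signal is vacuolar, check for an ade1 or ade2 mutation, as in many W303 strains. These accumulate fluorescent pigment when adenine runs low. Add adenine to about 100 mg/L from the preculture onward, since existing pigment has to be diluted out by growth, or use an adenine prototroph.

The treatment compound may also fluoresce and accumulate in some cells. Examine it in medium alone, and wash cells before measuring if it glows. If your controls carry a green or yellow reporter and the red signal tracks its brightness, correct for bleed-through using a single-color control.

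For the next run, use low-fluorescence synthetic medium and include treated and untreated cells both with and without the reporter. Measure individual cells and subtract the median of the matching reporter-free control. Plotting red against an unused green channel helps, because autofluorescent cells tend to fall on a diagonal while true positives shift mainly in red. If induction is still buried, switch to a brighter reporter such as mNeonGreen, or measure the transcript by RT-qPCR.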